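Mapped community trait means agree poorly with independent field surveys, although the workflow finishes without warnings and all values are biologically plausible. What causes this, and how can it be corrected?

The likeliest cause is that the map and surveys weight species differently. Maps often count species equally or assume uniform density, whereas surveys reflect local abundance and detectability. Other candidates are ranges that include unsuitable habitat, cells much larger than plots, and species silently lost when joining trait tables.

To separate these, recalculate both means from presence alone with one trait table. If agreement improves, correct the weights using good local densities. Without those, test equal weights against the abundance-weighted surveys: they add little bias unless abundance covaries with the trait, while uniform densities can let the wrong species dominate. If species lists differ, check name matching, mask ranges by habitat and elevation, and exclude species the surveys cannot detect. If surveys within a cell disagree, pool them.

Should agreement remain poor, model the surveyed means directly from environmental layers and test with spatial cross-validation.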